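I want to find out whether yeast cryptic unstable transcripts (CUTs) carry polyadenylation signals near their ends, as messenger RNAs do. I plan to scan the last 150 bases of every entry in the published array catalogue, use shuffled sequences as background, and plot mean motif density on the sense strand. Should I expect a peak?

Best answer: You might get one, but you're pooling entries on the strength of an inherited label. A small peak could mean a weak feature throughout, or a strong feature in a subgroup diluted by everything else. Movement researchers face this when a session's opening trials, dominated by learning the task, distort an error-correction estimate meant to describe steady performance.

Your odd trials would be entries that don't accumulate when Rrp6 is lost. Around a fifth of array CUTs aren't confirmed by RNA-seq, and these dominate the apparent 3′ nucleosome depletion, probably because they're misclassified. I'd suspect they could also contribute polyadenylation signals, making CUTs look too much like messengers, though that needs testing.

Recheck every entry before scanning. Get replicated, strand-specific wild-type and rrp6Δ RNA-seq for your strain and conditions, normalise for depth, and require a sustained increase of roughly twofold. Treat poorly covered entries as undecided. Plot motif density separately for confirmed and unconfirmed sets, and try nearby cutoffs. A peak concentrated in the unconfirmed set shouldn't be reported as a property of CUTs.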